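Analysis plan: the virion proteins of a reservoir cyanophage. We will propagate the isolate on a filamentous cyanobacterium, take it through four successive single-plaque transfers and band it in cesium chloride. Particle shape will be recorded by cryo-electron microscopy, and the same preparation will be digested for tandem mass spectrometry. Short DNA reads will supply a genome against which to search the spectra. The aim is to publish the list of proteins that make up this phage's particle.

Before assigning proteins, we will establish how many genomes the preparation holds. Repeated plaque transfers, banding and uniform images can all leave two dissimilar phages together. This is known from a single freshwater cyanophage stock, and its frequency and cause are unknown. Searching spectra against only the best contig could hide a second phage's proteins or credit shared peptides to the wrong owner.

1. We will treat purified particles with nuclease and extract their DNA. They will come from the band used for mass spectrometry, because one band says nothing about another.
2. We will assemble all clean reads de novo and inspect every viral contig.
3. We will count complete genomes, each with its own terminase and structural genes.
4. We will map the reads back. Unmapped reads may be the only trace of a scarce member, and consistently mixed bases can mark close relatives merged into one assembly.
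5. If several genomes appear, we will design specific PCR primers for each, targeting the large terminase gene. We will test lysates grown from single plaques and the uninfected host. A positive host would suggest a prophage or a contaminated culture.
6. If a plaque carries only one marker, we will regrow and resequence it. This is worth attempting, but the schedule will not assume that picking separates the members.

Until sequencing is complete, all measurements will be recorded as properties of the stock. If one genome explains the viral reads without consistently mixed bases, we will omit steps 5 and 6 and report the proteins of one phage, within our detection limit. If several genomes stay together, we will search the spectra against all of them, describe them as co-occurring and publish the list as the protein content of the stock.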